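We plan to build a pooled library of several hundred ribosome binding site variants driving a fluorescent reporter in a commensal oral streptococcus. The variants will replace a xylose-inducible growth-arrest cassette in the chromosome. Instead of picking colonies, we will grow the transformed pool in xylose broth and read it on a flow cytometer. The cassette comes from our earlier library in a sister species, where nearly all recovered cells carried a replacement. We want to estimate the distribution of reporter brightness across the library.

Before building the pool, we will establish that the cassette selects in this host. Broth enrichment depends on the same growth block as plating, and unedited survivors would be misread as dark variants. Success in the sister species is insufficient, because a one-residue repressor difference can leave selection intact there and eliminate it here.

We will sequence the whole cassette, check the host for a matching antitoxin, and insert both XylR(A7T) and XylR(A7S) versions of fst-sm at the reporter site. A7T is the better first guess, although it is characterized in few strains.

For several clones of each, we will calculate R, the viable count without xylose divided by the count with xylose. We require at least 1,000 with normal uninduced growth, and will confirm arrest in our broth. If R is near one, we will try other variants and another site.

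The edited share of survivors is roughly f/(f + 1/R), where f is replacement frequency. At f = 0.01, it is about 90% for R = 1,000 but only 1% without selection. We will run a no-DNA pool and measure marker retention before interpreting dark cells.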